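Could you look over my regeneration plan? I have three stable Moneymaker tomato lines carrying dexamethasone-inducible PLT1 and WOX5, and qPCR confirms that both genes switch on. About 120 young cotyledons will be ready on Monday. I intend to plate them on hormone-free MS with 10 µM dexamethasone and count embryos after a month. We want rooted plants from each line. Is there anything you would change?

In these tomato lines, a high embryo count can hide a failed regeneration. Medium containing 10 µM dexamethasone covers explants with globular structures that never develop cotyledons. Induce one small patch instead. You will get fewer embryos, but they can become plants.

1. Drop 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride.
2. Equilibrate the beads for over an hour in liquid MS with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8.
3. Soak them in the same medium plus 10 µM dexamethasone.
4. Plate your cotyledons without hormones or dexamethasone, and set a bead on each upper surface.
5. Look for embryos around week four. Move them to inducer-free medium once cotyledonary, expecting shoots about eleven weeks after induction.

A two-hour loading soak and one bead, left until embryos appear, are starting guesses. The evidence for beads is qualitative, so include solvent-only beads and a few explants on your original plates. Score cotyledonary embryos and rooted plants per explant.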